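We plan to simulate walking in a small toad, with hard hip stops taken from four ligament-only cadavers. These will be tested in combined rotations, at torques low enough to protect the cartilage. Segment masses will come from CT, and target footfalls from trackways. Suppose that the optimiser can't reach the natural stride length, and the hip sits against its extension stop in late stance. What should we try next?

Before you strengthen muscles or add pelvic motion, consider where that stop comes from. It converts the furthest point reached in a few careful tests into a wall. Whenever that is done, the model may be denied movements that other individuals make, or that the tests never explored.

Your optimiser could then be failing because it has too little extension. Retuning other parts would hide this, and you might conclude that toads need a compensating movement which they never use.

Cadaver ranges don't necessarily contain living motion. In salamanders, normal walking can go about 20° past the greatest cadaver hip extension, while cadavers can differ by over 40°. That rests on little evidence and has no established cause, so for toads it is only a reason to check.

Tabulate the four extension limits separately. Rerun with the stop widened in steps on the scale of their differences, changing nothing else and still forbidding bone overlap and dislocation. If the stop is responsible, stride length should recover. Report both the measured and widened runs. A recovered stride won't prove that toads move that way, so compare its hip poses with biplanar X-ray video of living toads over the full cycle.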